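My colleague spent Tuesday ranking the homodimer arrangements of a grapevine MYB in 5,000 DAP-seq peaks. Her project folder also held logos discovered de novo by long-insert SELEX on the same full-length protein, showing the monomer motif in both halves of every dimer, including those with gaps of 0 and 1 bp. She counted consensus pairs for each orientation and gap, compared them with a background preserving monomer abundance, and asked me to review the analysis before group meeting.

Her approach is sound. Pair counting fails when tight packing makes one half-site prefer bases unlike the monomer motif. Even the commonest dimeric site can then go unseen, and one has to learn full-length matrices and test the altered half before calling that arrangement absent.

Her logos settle that concern. They were learned without imposing the monomer, on inserts long enough to hold a dimer, and their halves match the monomer even at the tightest gaps. They also come from this very protein at full length, which matters because paralogs and truncated constructs can behave differently. I told her to finish in the usual way.

1. Locate consensus matches on both strands of every peak, keeping the motif boundaries fixed so that a gap always means the same thing.

2. Classify each pair as direct, inverted or everted, and record its gap. Count each physical pair once, since reading both strands can otherwise duplicate it.

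3. Repeat the count on many randomized backgrounds that preserve monomer abundance. Peaks are rich in single sites, so a background that erased them would make chance pairs look preferred.

4. Divide the observed count by the mean background count for each arrangement. Show the raw counts beside the ratios, because a large ratio based on a handful of sites is unreliable.

5. List the enriched arrangements with the existing matrices. Keep a conventional arrangement even if it barely improves prediction of bound windows, since the monomer score already detects its halves. Report the others as not enriched in these peaks.

6. Confirm dimer binding at the leading arrangements by gel shift, comparing each paired probe with a single-site probe.

She has no altered half to test and no reason to repeat motif discovery. Her ranking can go to group meeting as calculated, with the gel shifts listed as the remaining work.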